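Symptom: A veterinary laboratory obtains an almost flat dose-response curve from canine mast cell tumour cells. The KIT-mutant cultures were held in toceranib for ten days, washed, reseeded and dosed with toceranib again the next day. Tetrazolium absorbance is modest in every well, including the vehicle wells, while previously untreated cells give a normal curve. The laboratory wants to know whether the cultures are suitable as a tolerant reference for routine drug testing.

Possible cause: The cells may be tolerant, but KIT may also still be inhibited in the vehicle wells. Adding drug to an already silent target changes little, and dividing by a depressed control inflates apparent survival. Suppression can outlast washing with some kinase inhibitors, although that does not establish it for toceranib in these cells.

Check: Repeat the same wash and measure phosphorylated and total KIT at dosing, at readout and at intervals over roughly two weeks. Call the phospho/total ratio W in washed cells, D in cells kept on drug and U in untreated cells. Recovery is (W − D)/(U − D). Measure KIT itself, because other pathways can sustain ERK and AKT.

Action: If recovery is near one throughout the assay, accept the vehicle control. If it is low, repeat the curve at the first time KIT recovers, beside untreated, on-drug and freshly washed cultures, and record change from starting cell numbers. Avoid extending the rest blindly, since tolerance is reversible. Until then, label the result with its time since washout and state that KIT suppression may persist.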